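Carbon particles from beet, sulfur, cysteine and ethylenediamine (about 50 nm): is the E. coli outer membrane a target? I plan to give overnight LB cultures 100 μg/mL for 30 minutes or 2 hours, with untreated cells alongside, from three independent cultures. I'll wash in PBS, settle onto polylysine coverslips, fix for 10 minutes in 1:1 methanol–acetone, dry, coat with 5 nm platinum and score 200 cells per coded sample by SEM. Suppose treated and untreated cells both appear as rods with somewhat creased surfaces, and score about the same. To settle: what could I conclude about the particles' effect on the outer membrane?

The outer membrane is only about 8 nm thick, so the first question is whether it survives your preparation. Methanol and acetone precipitate protein and dissolve phospholipid without cross-linking anything. Solvent crosses a 1 μm cell in milliseconds, so ten minutes gives ample time to extract lipid and disrupt the membrane in both groups. Air drying then shrinks the remaining envelope, and the peptidoglycan keeps it rod-shaped. Creased rods are what I would expect even from healthy cells.

The untreated control cannot cancel this, because the solvent can remove the very blebs and lesions that would distinguish the groups. Folds of roughly tens of nanometres would obscure smaller changes, and 5 nm of platinum would cover pores a few nanometres wide. A cell can also have a very leaky outer membrane and look normal.

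The dose could be limiting too. Assuming a density near 1.5 g/cm³, 100 μg/mL is roughly 10¹² particles per mL, against about 3 × 10⁹ cells in an undiluted overnight culture. That gives around 300 particles per cell, enough to cover only 10 to 15% of its surface if all bind. This might suffice for damage, but LB components may coat the particles, and stationary cells are relatively tolerant. It is a smaller concern than fixation, although it also weakens a negative result.

You could conclude only that the particles caused no gross shape change that survived this preparation. Whether they damage the outer membrane would remain open. Test washed, diluted, living cells for NPN uptake, with particle-only and quenching controls because carbon particles can fluoresce or absorb, and confirm by sensitisation to SDS or vancomycin. Include polymyxin B as a positive control. For SEM, fix in suspension with about 2.5% glutaraldehyde, post-fix with osmium tetroxide, dehydrate through graded ethanol, and use critical-point drying and a thinner coat.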